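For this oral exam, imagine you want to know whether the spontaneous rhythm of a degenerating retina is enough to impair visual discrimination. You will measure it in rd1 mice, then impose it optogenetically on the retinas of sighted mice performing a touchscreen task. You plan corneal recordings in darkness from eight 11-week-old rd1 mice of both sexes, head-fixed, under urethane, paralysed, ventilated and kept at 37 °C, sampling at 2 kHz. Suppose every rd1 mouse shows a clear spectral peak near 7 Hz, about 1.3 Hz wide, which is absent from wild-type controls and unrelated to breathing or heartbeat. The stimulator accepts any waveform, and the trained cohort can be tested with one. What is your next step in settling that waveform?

A peak in all eight mutants, absent from controls and unrelated to breathing or heartbeat, is good evidence of a rhythm tied to degeneration. Paralysis excludes eye movements, temperature is controlled, and 2 kHz sampling is ample. Darkness worries me little, because by eleven weeks these retinas have very little photoreceptor input left.

The width is informative too. A peak 1.3 Hz wide corresponds to phase memory of roughly a quarter of a second, or about two cycles, if the broadening comes from rapid fluctuations. A perfect sine wave would then be too regular, and it is tempting simply to replay the recording.

But that recording comes from an anaesthetised animal, and your trained mice will be awake. Each cycle lasts about 140 milliseconds, set by membrane conductances and coupling among inner retinal cells. A usual urethane dose, a little over a gram per kilogram, gives something like 15 millimolar in the body and lasts for hours. It has ample time to reach the retina, at a concentration that can affect ion channels and transmitter receptors. Shortening the cycle by just 30 milliseconds on removing it would move the peak to 9 Hz, more than the whole measured width. Agreement among eight mice cannot exclude that, since all received the same drug.

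Would such a shift matter? Retinal signals are integrated over roughly a tenth of a second, close to the period itself, so changes in frequency or regularity could alter how strongly the rhythm interferes with vision. With only one waveform available, a negative behavioural result would be hard to interpret. A few more recordings cost far less than training another cohort.

My next step is to record corneally from a few awake, habituated, head-fixed rd1 mice of the same age, and build the waveform from their frequency and regularity. I would monitor eye and body movement and use only quiet stretches. I cannot say that urethane has shifted the rhythm, but I am confident the risk justifies this measurement before committing.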